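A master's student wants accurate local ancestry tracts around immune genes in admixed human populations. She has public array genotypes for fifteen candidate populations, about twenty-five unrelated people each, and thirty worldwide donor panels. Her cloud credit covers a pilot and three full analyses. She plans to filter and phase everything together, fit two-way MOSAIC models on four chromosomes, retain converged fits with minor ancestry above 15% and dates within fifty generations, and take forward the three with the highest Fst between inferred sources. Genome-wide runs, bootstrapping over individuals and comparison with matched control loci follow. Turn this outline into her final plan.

The ranking commits all three full runs, so it is worth tracing how a difference between sources becomes a correct call. MOSAIC assigns a segment according to the donor panels it copies from. Divergence therefore helps only as far as those panels relate differently to the two sources. With one donor set serving fifteen populations, that coverage may vary widely, and a high Fst risks selecting a mixture her donors cannot resolve. The model's own confidence is an incomplete safeguard, because it assumes the fit is correct.

She should filter, phase and run the four-chromosome pilot with her existing thresholds. For each retained fit, she should compute every panel's Fst to both sources and average the squared differences, each scaled by the mean of the pair. She should advance the three fits that do best on this contrast together with expected r-squared, treating both as guides to accuracy. Those populations then receive the genome-wide runs, bootstrapping over individuals and comparison with matched control loci.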